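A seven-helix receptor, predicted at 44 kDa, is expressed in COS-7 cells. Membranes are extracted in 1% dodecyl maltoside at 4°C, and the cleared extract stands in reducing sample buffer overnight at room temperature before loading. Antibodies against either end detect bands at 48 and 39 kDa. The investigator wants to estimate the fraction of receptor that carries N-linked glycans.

A blot displays the species made by the cell plus any created during preparation. For multipass proteins, direct SDS extraction and heating can create a discrete aggregate that passes for a glycoform. This receptor was extracted cold in mild detergent and denatured without heat, so that cause is absent and ordinary glycosidase analysis applies.

Glycans slow a chain, so removing them should move a glycoform to the position of the bare chain. That position may lie below 44 kDa, because hydrophobic helices bind SDS atypically. Detection from both ends already argues that the 39 kDa band is full length.

Denature the extract at 37°C and digest it with PNGase F, alongside a mock incubation to check that warming leaves the pattern intact. If the 48 kDa signal moves into an unshifted 39 kDa band, assign them as glycosylated and unglycosylated receptor.

Within the linear range, and assuming similar transfer and detection, signal is proportional to amount. With background-subtracted upper and lower intensities U and L from the undigested sample, the glycosylated fraction is therefore U/(U + L).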